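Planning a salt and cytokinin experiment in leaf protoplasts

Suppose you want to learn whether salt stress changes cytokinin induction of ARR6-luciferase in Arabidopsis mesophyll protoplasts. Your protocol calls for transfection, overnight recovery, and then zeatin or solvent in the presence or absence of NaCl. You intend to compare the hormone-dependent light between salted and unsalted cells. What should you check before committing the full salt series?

Check the recovery period first. With the related ARR5 reporter in suspension-culture protoplasts, waiting overnight gives bright controls and badly weakened induction, whereas reading from six hours preserves the response. Leftover luciferase might be covering the induction, or the plasmid might lose responsiveness with time. A similar loss in your cells would leave salt little to alter.

ARR6 in mesophyll cells could have different timing, so run a pilot without salt. From one batch, transfect 3 µg of reporter with and without 0.5–2 µg of ARR2 plasmid, balancing DNA with empty vector. Start replicate solvent and zeatin wells at six to eight hours, and again next morning. Subtract the area under each solvent curve from that under its zeatin curve.

ARR2 enlarges the weak ARR5 response about sevenfold or more, though your gain may be smaller. It also conceals inhibition by ARR4, ARR7 and ARR15, so never dismiss a salt effect from ARR2 wells alone.

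Run the salt series both with and without ARR2, at the start time whose hormone-dependent signal is largest relative to well-to-well scatter.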